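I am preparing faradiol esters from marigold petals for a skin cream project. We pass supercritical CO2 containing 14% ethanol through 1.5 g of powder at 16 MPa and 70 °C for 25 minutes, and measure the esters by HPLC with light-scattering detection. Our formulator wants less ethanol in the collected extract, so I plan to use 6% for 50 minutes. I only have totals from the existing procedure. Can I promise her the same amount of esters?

Not yet, because less ethanol can lower the yield at which extraction levels off. Results differ between laboratories, and weaker conditions sometimes nearly catch up, so check your petals.

Calibrate the detector, then assay timed fractions from both recipes through at least 50 minutes. Plot cumulative esters per gram and estimate each plateau separately. Your relative yield is the 6%-to-14% ratio at 25 minutes multiplied by the 6% curve's own gain from 25 to 50 minutes. Expect a factor near 1.1 only if that curve has already flattened.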